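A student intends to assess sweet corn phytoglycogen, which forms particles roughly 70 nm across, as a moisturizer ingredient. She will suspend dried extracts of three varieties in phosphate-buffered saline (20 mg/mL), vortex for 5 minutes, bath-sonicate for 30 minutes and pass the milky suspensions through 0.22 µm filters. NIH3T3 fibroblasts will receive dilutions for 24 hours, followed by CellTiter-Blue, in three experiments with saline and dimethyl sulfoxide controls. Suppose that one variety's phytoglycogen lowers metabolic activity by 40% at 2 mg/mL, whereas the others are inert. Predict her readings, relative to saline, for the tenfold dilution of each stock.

The active variety should read about 60% of the saline control, and the other two about 100%, with ordinary well-to-well scatter across the three experiments.

A tenfold dilution of a 20 mg/mL stock gives 2 mg/mL, the concentration at which the active phytoglycogen lowers metabolic activity by 40%. CellTiter-Blue measures the reduction of resazurin to fluorescent resorufin by living cells, so within its linear range the background-corrected signal falls by the same proportion.

This assumes that the material gets through the filter, which is worth considering for a milky suspension. For filtration to change the dose appreciably, a large share of the mass would have to remain in clumps bigger than about 220 nm. However, the particles are only about a third of that diameter, and phytoglycogen is a highly branched, strongly hydrated, essentially uncharged glucan that disperses readily in water. Vortexing followed by half an hour of sonication should leave it mostly as individual particles. The milkiness is expected, because 70 nm particles at 2% by weight scatter plenty of light. Adsorption to the membrane is also negligible against 20 mg in every millilitre. The filter will remove microbes and stray debris while passing the phytoglycogen of all three varieties at close to its nominal concentration.

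Finally, each treated well contains 10% saline by volume, as does its matched control, so dilution of the medium cancels out and the one variety's 40% drop should show clearly.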